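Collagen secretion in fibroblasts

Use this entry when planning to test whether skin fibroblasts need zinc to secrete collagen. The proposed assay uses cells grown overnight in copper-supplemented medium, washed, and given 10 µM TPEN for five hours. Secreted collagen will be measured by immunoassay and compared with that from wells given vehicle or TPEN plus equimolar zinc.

1. Add wells with 10 µM PSP-2, a membrane-permeant Cu(I) chelator, both free and preloaded with equimolar Cu(I). In copper-loaded fibroblasts, five hours of TPEN removes about a third of the copper and two thirds of the manganese, along with half the zinc. PSP-2 roughly halves copper and spares zinc, iron and manganese.
2. Read zinc rescue only as a need for unoccupied chelator. In aerated, zinc-free buffer, oxygen lets TPEN trap Cu(I) from a strong synthetic ligand as Cu(II), and zinc preloading blocks this too.
3. Measure viability everywhere, since dying cells secrete less and loaded PSP-2 might itself do harm.
4. Measure total metals by inductively coupled plasma mass spectrometry, so that a negative result can be interpreted.
5. If PSP-2 mimics TPEN and its loaded form is inactive and nontoxic, pursue copper without excluding zinc. If the loaded form is toxic, or copper fails to fall, adjust the dose and repeat. If copper falls but secretion holds, check manganese and manipulate a zinc transporter before naming zinc.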